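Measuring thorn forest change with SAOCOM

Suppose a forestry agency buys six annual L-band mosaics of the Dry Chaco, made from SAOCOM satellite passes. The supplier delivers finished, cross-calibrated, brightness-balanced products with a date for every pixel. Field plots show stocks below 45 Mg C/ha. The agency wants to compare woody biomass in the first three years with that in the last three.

A quick subtraction would report growth along passes that were wetter late, and degradation along those that were wetter early. Just 0.5 dB is 12% in power. Because the supplier has rebalanced brightness, the remaining offsets may follow soil moisture too weakly for regression to remove them.

Find them by comparison instead. At one hectare, calculate annual percentage change in linear power for all nine early–late pairs. Within a window four swaths wide, group each pair's pixels by days elapsed. Describe every group by its first quartile, third quartile and proportion of wooded pixels above the median change of all pairs. Flag groups outside the window's 10th–90th percentiles on any measure. Slide the window a third at a time, and reject a pair wherever it is flagged more often than not.

Then weight each year's backscatter and date by its retained pairs, convert both composites to biomass, and divide their difference by the interval.

These thresholds come from ALOS work in one region, so vary them and inspect seams and stable stands. Offsets shared by a whole period remain undetected.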